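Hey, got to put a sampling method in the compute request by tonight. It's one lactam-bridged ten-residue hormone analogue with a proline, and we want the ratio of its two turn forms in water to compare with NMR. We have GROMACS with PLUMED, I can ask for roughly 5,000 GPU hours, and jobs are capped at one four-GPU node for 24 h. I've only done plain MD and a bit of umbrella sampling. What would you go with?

I'd request REST2, a solute-tempering replica exchange that runs in GROMACS patched with PLUMED. It fits on one node and doesn't require you to guess a coordinate that separates the turns.

- Use about 12 replicas, three per GPU, spaced geometrically over effective solute temperatures of 300 to 600 K. Match the bottom to your NMR temperature and aim for 20 to 40% acceptance, attempting swaps every 1 to 2 ps.
- Run two independent sets of 500 ns to 1 µs per replica, one from each turn form. Analyse only the unscaled ensemble, and look for repeated interconversion and populations agreeing within about ten percentage points.
- Use CHARMM36m or an Amber protein force field, checking the lactam parameters. ff14SB is simplest here because the standard partial_tempering script doesn't scale CMAP terms.
- Assuming 200 ns per day per replica, two 1 µs runs cost about 1,000 GPU hours, or ten checkpointed 24-hour jobs. That speed needs benchmarking, so ask for the full 5,000 to cover both proline isomers, a second force field and extensions.

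The proline is the main catch, since REST2 may not equilibrate cis and trans. If NMR shows one isomer, simulate that. If your two forms give separate sets of peaks, they may be the isomers themselves. In that case, use well-tempered metadynamics on the proline's isomerization and psi torsions, then reweight. For rapidly exchanging turns, compare ensemble-averaged NOEs and couplings directly. An error of just 0.4 kcal/mol shifts a ratio twofold, so expect approximate agreement.

For tonight, you could write: "We will determine turn populations using REST2 in GROMACS/PLUMED, with 12 replicas of up to 1 µs each, assessing convergence from independent starting conformations and treating proline isomerization by metadynamics where required."

Before production, check that the cluster's build has MPI and that mdrun accepts -hrex.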